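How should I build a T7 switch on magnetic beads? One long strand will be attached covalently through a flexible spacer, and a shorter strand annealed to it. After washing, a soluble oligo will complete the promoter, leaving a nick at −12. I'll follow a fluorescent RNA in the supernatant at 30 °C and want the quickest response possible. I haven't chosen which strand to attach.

**Best answer:** People usually worry about the anchored strand washing off, but your covalent linkage takes care of that.

Choosing an anchor also decides which strand of the enzyme's binding site will be in two pieces. Such choices look arbitrary on a diagram, yet proteins can respond quite differently to a break on either side. If you anchor the template because it is the strand being read, the break falls in the non-template strand, and you might blame any sluggishness on the beads.

In solution at 30 °C, that placement makes T7-driven responses take around twice as long, while a template nick at −12 is close to intact. Poorer binding is a possible explanation. I suspect the ranking holds on beads, although surface effects could change the gap.

Attach a continuous non-template strand carrying the docking arm, promoter and transcribed region. Anneal a template strand whose 3′ end is at −12, then add the completing oligo at least equimolar to the bound gene. Before making a large batch, compare early slopes for both layouts at matched DNA loading, alongside intact and activator-free beads. If the preference carries over, the template-nicked beads should lead.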